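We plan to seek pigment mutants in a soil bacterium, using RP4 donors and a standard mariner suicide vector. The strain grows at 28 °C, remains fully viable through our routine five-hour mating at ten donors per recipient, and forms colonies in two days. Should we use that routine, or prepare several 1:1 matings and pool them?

A heavy donor excess invites scrutiny, because intensifying a step can destroy its product. Overnight extraction of blood spots, for example, can lose malaria parasite DNA that a short extraction recovers, for unknown reasons. In matings, the loss comes from vectors lacking the entry-exclusion gene trbK: donors engage recipients over and over and can kill them.

For that to shrink a library, recipients must actually die. Yours stay fully viable at the very ratio and duration proposed, so there is no loss for fewer donors or added trbK to prevent. I recommend the first option. Keep the standard vector, mate at 10:1 for five hours, then counterselect donors and screen as usual.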